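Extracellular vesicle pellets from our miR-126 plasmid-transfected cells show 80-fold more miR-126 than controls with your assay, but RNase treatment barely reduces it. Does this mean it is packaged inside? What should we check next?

Not yet. First rule out plasmid, since leftover transfection complexes can co-pellet with vesicles, and DNA survives RNase and carries through RNA extraction. Stem-loop assays can detect DNA encoding the precursor, mostly after reverse transcription, so a clean no-RT control doesn't exclude it. Assays vary, so compare DNase-treated and mock-treated aliquots of the extracted RNA, with plasmid alone as a digestion control. If the signal drops, use DNase throughout and wash the cells more thoroughly after transfection.

Argonaute and other proteins also shield miRNA from RNase and can co-pellet. If the increase survives DNase, split one preparation into untreated, RNase alone, proteinase K followed by RNase, and that same sequence with 1% Triton X-100. Inhibit the protease before adding RNase. Loss only with detergent supports membrane enclosure, while loss after protease indicates protein protection. Spike in a naked synthetic miRNA to confirm the RNase works.

If the signal looks enclosed, check that it tracks with CD63 or CD81 on an iodixanol gradient. Measure cellular miR-126 too, also after DNase, since a similar rise there would suggest passive loading.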